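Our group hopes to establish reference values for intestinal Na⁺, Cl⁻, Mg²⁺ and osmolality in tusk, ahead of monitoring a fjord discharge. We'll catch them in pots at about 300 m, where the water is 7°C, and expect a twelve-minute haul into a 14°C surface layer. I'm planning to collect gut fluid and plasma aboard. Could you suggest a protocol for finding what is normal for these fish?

Build the protocol around recovered fish as well as deck samples. Blackbelly rosefish reeled from about 400 m have anterior fluid with at least triple the Na⁺, about 1.5 times the osmolality and less Mg²⁺ compared with recovered animals. Seawater intake during capture is thought responsible, without proof so far. Potted tusk may behave differently, but a similar shift would badly distort your reference range.

1. Collect anterior fluid and plasma from some fish aboard, recording haul time and temperatures.

2. Keep others that surface in good condition at 7°C. Budget for weeks of chilling and daily water changes, since these fish supply your resting estimates.

3. Sample them on successive dates until ions and osmolality flatten out.

4. Give two recovered groups the same fast and the same non-absorbed tracer in their seawater. Sample one at rest. Tow the other for twelve minutes while warming from 7°C to 14°C, then sample at once.

5. If the tow introduces seawater, try marking deck fish whose anterior osmolality stands well above their plasma. Calculate their seawater fraction as (sample Na⁺ − resting Na⁺) / (seawater Na⁺ − resting Na⁺). Verify both against the tracer, because the marking rule has no validation behind it and the equation presumes simple mixing.

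Is this certain to reveal normal values for wild tusk? No. Recovery gives rosefish typical teleost ion levels, but even for them a match to fish feeding at depth has not been shown. A tow also leaves out pressure and decompression.

It still gives you grounds for a choice. If towing increases tracer and Na⁺ and reduces Mg²⁺, use recovered fish for your reference and mark the deck data as affected by capture. If towing makes no difference, issue both ranges, labelled by sampling condition, and call neither the wild norm.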